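A molecule of PP7 coat protein occupies its RNA hairpin for roughly four seconds in a living cell, despite binding tightly in a test tube. Why it leaves so quickly is unknown. A camera that fires only a few times a minute misses most of these encounters, so measuring them takes sub-second frames.

Small fibrin clots sent into a rat's brain have a longer but still limited stay. They lodge in vessels and can be cleared, by an undetermined route, within a day. Next-day sections then suggest that none arrived.

These cases share a rule of measurement rather than a mechanism: an observation must fall within the lifetime of the thing sought.

**Worked case**

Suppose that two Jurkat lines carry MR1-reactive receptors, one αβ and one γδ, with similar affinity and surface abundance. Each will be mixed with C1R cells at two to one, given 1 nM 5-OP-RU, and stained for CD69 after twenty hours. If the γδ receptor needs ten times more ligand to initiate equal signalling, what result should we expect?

The short-lived thing, matching the bound protein or lodged clot, is the difference between the lines. The twenty-hour stain matches the late frame or section. The likeness is incomplete, because CD69 accumulates: the difference disappears as the leader nears a plateau and the follower arrives. Both lines may therefore stain equally brightly, inviting a false verdict of equal sensitivity.

Rapid repeated sampling is unnecessary, since one well-placed reading can serve. Stop the cocultures at about four hours, when the αβ line should be ahead at this dose, and record intensity as well as percentage positive. To size the gap, titrate from 0.0001 to 1 nM. Four hours rests on limited evidence, so confirm that the stronger line is still rising then.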